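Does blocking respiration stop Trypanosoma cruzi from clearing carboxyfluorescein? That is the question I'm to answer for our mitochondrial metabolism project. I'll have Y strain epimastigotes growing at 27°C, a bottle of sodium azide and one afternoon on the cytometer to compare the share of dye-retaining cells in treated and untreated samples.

Working at 27°C seems natural, but azide shifts few of these cells there, and I might wrongly dismiss its effect. At 37°C, I can expect something like a third to a half to shift.

So I'll give an hour of 40 mM azide, half an hour of loading with 5 µM carboxyfluorescein diacetate, and half an hour of dye-free efflux. Everything happens in glucose-free PBS, untreated samples included. I'll run that whole sequence at 37°C and simultaneously at 27°C, gate each against its own control, and base my answer on the warmer run.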